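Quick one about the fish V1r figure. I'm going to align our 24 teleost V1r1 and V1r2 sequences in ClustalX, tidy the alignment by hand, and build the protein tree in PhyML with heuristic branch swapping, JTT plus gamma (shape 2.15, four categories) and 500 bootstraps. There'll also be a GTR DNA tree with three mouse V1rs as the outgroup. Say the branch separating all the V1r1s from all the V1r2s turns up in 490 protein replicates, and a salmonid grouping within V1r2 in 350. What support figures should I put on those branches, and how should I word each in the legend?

I get 490/500 = 98% and 350/500 = 70%, so what I need to check is whether anything undermines those figures.

Could the heuristic search stall at a local optimum that depends on the starting tree? It could, but with only 24 sequences, branch swapping from a sensible starting tree usually does well, and competing optima mostly differ at short, poorly resolved branches. To change the main conclusion, a better tree would have to intermingle two paralogue groups that separate in nearly every resampled alignment, which seems very unlikely. The salmonid branch is more open to rearrangement, but 70% already signals that it is less secure.

I also want the wording to respect the rooting. As described, the mouse outgroup is only in the DNA tree, so the protein figure supports a split between V1r1 and V1r2 without itself locating the root. That leaves the number unchanged.

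I would put 98 on the V1r1/V1r2 branch and 70 on the salmonid branch. For the legend, I would write: "Numbers on branches are percentages of 500 maximum-likelihood bootstrap replicates of the protein alignment (PhyML; JTT plus gamma, shape 2.15, four categories). The separation of V1r1 from V1r2 sequences is strongly supported (98%), and the salmonid grouping within V1r2 is moderately supported (70%)." I would label any DNA-tree values separately, and avoid describing either percentage as the probability that the grouping is true.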